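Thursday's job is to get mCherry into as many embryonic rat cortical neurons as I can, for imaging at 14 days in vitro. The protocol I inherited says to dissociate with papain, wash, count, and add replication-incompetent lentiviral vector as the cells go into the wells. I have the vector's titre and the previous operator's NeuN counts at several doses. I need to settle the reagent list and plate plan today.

Neurons build up a hyaluronan-rich matrix as they mature, and its pores can be too narrow for lentiviral particles. That is the likely reason why vector alone leaves some receptive neurons unlabelled in established cultures. If I were dosing wells a week or so old, I would add freshly dissolved hyaluronidase at 10–30 U/mL with the vector and allow at least 48 hours before changing medium.

What matters is the age of the culture when the vector arrives. Day 14 is only my imaging date. The vector goes in at plating, straight after papain and washing, before the cells have built that matrix. Whatever they deposit later cannot block an entry that has already happened. Enzyme would offer no expected benefit, and it would introduce a variable because hyaluronan influences neurite growth. The inherited protocol stands.

1. I will use the earlier counts to pick the lowest multiplicity of infection that gave good coverage and healthy cells.
2. After dissociation I will count viable cells. The vector volume in mL will be the cell number times the multiplicity, divided by the titre in transducing units per mL.
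3. I will seed coated wells in warm complete medium, add the vector and rock gently, working under our usual containment rules. Polybrene stays out because neurons tolerate it poorly.
4. I will leave a few sister wells without vector to establish background fluorescence and baseline survival.
5. I will let the plate sit for two days, then feed on our normal schedule.
6. At three and seven days I will check spare wells with propidium iodide and Hoechst.
7. On day seven I will fix a coverslip and score mCherry among NeuN-positive cells, so that glia do not distort the percentage. The remaining wells will continue to imaging.

Nothing new needs ordering.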